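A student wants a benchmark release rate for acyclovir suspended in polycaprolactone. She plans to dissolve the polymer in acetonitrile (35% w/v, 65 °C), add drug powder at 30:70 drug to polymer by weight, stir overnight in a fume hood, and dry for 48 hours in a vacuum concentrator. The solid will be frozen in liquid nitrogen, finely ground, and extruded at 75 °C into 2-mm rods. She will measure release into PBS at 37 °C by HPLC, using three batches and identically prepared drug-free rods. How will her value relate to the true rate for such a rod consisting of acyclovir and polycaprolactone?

If her value were wrong despite clean blanks and consistent batches, I would look for something every rod shared, such as retained acetonitrile. Drug-free rods would reveal interfering HPLC peaks, but not faster diffusion through a plasticized polymer. That would probably take solvent at around the percent level, persisting during release. Acetonitrile is volatile, and polycaprolactone is far above its glass transition of about −60 °C, so it traps small molecules poorly. After 48 hours under vacuum, fine grinding and melting at 75 °C, only traces should remain, and those would quickly wash into PBS. Liquid nitrogen leaves no residue, and slight condensation is immaterial for a rod destined for buffer.

The other possibility is that processing changes the drug itself. Acyclovir is barely soluble in acetonitrile, neither it nor the polymer reacts appreciably under these conditions, and extrusion is far below its melting point. It should remain a crystalline suspension. Grinding may reduce particle size, which affects release, but that is an ordinary specification of the rod.

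Her value should therefore closely match the true in vitro rate for a 30:70 acyclovir–polycaprolactone rod of that geometry and particle size, with no meaningful processing bias. She can proceed as planned, keeping sink conditions and quoting the time interval, since release will probably slow after an initial burst.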